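When a mouse starts running, its cortex, viewed through cleared skull, can brighten and then dim even with a fluorescent protein that ignores calcium. Blood absorbs the light, and narrowing vessels possibly explain the brightening. In general, a detector reports changes in everything along its light path.

**Worked case**

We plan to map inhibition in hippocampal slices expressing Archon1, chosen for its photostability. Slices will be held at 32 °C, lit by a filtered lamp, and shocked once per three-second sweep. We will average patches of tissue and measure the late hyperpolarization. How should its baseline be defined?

Here too, the reporter shares its channel with material that can change independently. The suspect is tissue autofluorescence, which adds light whereas blood removes it. Its fading probably pulls the trace down, and since dimmer Archon1 means a more negative voltage, inhibition would be exaggerated.

Archon1's stability in laser-lit single cells does not carry over to lamp-lit tissue. On limited evidence, allow for a 4 to 5% loss per sweep, more than with ArcLightD or chi-VSFP. Unlike a running artifact, this drift occurs without the event under study, so each field can supply its own control. Subtract an unstimulated sweep of equal duration and illumination, then divide by resting fluorescence. Check that this flattens a second unstimulated sweep, and distrust any hyperpolarization no larger than the residue.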